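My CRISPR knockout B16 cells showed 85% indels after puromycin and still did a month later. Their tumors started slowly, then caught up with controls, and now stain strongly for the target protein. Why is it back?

Most likely, cells that never lost the protein outgrew the knockouts in the mouse. A pool with 85% indels still contains unedited alleles and in-frame edits, so a sizeable minority of cells can be functional. Stability in culture only shows that the gene is dispensable on plastic, and a lag followed by catch-up fits selection in vivo.

1. Functional cells took over. Sequence the cut site in several tumors alongside the injected pool, looking for enrichment of wild-type or in-frame alleles. Host DNA also reads as wild type, so first sort the tumor cells or culture them briefly, with puromycin if resistance is integrated. The fix is to mix three to five clones with frameshifts on every allele and no protein, against similarly derived controls.

2. The staining comes from host cells or is an artifact. Macrophages and stroma may express the target, and melanin looks much like DAB. Run a no-primary control, use a red chromogen, and co-stain for SOX10 and CD45. If the tumor cells are negative, the knockout held and they adapted to its loss.

3. Edited alleles still make protein through exon skipping or a downstream start. Suspect this if frameshifts still dominate but recovered cells are positive, especially with a smaller band. Retarget with two guides that delete an essential domain.

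The quickest discriminator is a western or flow stain of parental cells, the injected pool and tumor-derived cells, paired with that sequencing. If the target is inducible, as PD-L1 is with interferon gamma, stimulate first. With only fixed tumors left, compare in-frame to frameshift reads, a ratio that host DNA won't distort.

If cloning is impractical, re-edit with two or three guides as Cas9 RNPs, and sort negatives if it is a surface protein. Next time, harvest a few tumors during the lag too. Confirmed selection for intact alleles would be good evidence that your gene matters in vivo.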